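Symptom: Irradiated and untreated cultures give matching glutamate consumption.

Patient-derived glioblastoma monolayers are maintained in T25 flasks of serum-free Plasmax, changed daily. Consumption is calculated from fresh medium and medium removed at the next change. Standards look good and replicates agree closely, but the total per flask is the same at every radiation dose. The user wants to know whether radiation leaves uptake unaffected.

Likely cause: Every flask ran out. These cultures can consume the available 100 µM or so in about 3 hours, then sit nearly glutamate-free for 21, so daily totals simply equal the supply.

Remedy: Sample 0, 0.5, 1, 2, 3, 6 and 24 hours after feeding, including cell-free controls. Compare doses using only the initial linear fall, corrected for those controls. Calculate nmol/hour/mg as µM lost per hour × mL of medium ÷ mg of protein. Rapid clearance is not a consistent finding between labs, so confirm it from your own curve.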